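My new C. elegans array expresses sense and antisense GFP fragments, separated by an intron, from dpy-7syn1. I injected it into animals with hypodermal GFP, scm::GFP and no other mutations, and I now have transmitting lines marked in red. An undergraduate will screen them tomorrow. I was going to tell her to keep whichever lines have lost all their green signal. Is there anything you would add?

That rule could discard your best lines. Have her keep those with weak hypodermal GFP and bright seam cells. Your hairpin can act locally despite systemic RNAi, and dpy-7syn1 was the right choice because it lacks native dpy-7's faint activity in dividing seam cells.

She should set each tissue's exposure on non-red siblings, reuse it for red animals, and record each signal as absent, reduced or unchanged. Seam sparing has limited support, and reports of spread vary between labs, so ask her to verify it in every line.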